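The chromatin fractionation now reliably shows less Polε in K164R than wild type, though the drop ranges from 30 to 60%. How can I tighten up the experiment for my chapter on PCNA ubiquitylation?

The drop sounds real, but it may not reflect lost ubiquitylation. In fission yeast, K164R can lower DNA-bound Polε while loss of the ubiquitin ligase Rad18 or the SUMO ligase Pli1 does not, probably because the substitution impairs PCNA itself. Evidence is mixed and this may not hold in your system, so check by adding loss of Rad18, alone and with K164R, plus pli1Δ or its equivalent. A similar, non-additive drop with Rad18 loss would let you attribute the effect to ubiquitylation. If only K164R shows it, report a probably hypomorphic allele and build the chapter on Rad18 loss, looking for subtler effects such as less loaded PCNA in late S phase and more single-stranded gaps.

As for the spread, 30 to 60% is ordinary scatter for a fractionation western. I'd fix the main sources of variation, then run a final set of four biological replicates.

The likeliest source is the proportion of cells in S phase, since chromatin Polε tracks the number of active forks. Harvest at matched densities and take a flow cytometry sample from every culture. If you synchronise, collect three or four points across S phase so that a delay can't masquerade as reduced binding.

Next is the blot itself. Use fluorescent detection, include wild type at 100, 50 and 25% to confirm linearity, and normalise to total protein or histone H3, remembering that H3 saturates easily. Rerunning your existing samples together on one gel is the quickest diagnostic, because if the spread collapses, the blot was responsible.

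Then comes extraction. Process the genotypes side by side with equal cell numbers, one buffer batch and timed washes on ice. Splitting one culture into three preps will show how much handling contributes. Run total, soluble and chromatin fractions, with tubulin to reveal carryover. The total also tells you whether the mutant simply has less Polε.

For the chapter, probe for Cdc45 or GINS, along with PCNA and Polδ. If Cdc45 falls in step with Polε, you probably have fewer forks, whereas Polε falling alone suggests poorer retention at each one.

Plot every paired replicate, do the statistics on log ratios, and report the mean with its 95% confidence interval. If the spread persists, report it as it is and support it with an independent method, such as Polε ChIP at early origins in yeast, or pre-extraction imaging of EdU-positive nuclei in mammalian cells.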